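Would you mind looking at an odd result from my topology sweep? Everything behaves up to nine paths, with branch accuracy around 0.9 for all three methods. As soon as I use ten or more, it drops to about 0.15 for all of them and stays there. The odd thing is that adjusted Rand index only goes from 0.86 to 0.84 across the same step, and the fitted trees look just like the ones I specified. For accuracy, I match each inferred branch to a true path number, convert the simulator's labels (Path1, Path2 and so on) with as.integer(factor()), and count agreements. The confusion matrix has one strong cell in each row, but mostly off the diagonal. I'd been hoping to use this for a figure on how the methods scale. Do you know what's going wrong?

The drop almost certainly comes from as.integer(factor()). R sorts the labels as text, so with ten paths the order becomes Path1, Path10, Path2 and so on. Path10 is coded as 2, Path2 as 3, and only Path1 keeps its number. That explains the strong off-diagonal cells, and why the adjusted Rand index, which ignores label names, barely moves.

Extract the number directly with as.integer(sub("Path", "", labels)), where labels is your vector of simulator labels. To confirm, run levels(factor(labels)) on a ten-path dataset and look for Path10 in second place, then rescore it. The strong cells should return to the diagonal, and I'd expect accuracy close to 0.9. If any stay displaced, check whether the branch matching step makes the same conversion.

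You only need to rescore the saved results, with no refitting. Search the script for other uses of that conversion too, particularly anything that looks up parent paths or builds true pseudotime.

Your scaling figure should be fine after that. I'd show corrected accuracy alongside the adjusted Rand index, with the spread across simulation seeds, and state whether you held total cells or cells per path constant, since a fixed total leaves fewer cells per branch as the trees grow.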